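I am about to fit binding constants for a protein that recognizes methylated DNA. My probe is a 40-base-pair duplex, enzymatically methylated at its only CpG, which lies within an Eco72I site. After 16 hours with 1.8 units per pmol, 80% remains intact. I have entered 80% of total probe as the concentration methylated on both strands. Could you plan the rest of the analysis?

Revisit that concentration before fitting. Under your conditions, Eco72I cuts all unmethylated probe but only about half of the probe methylated on either single strand. Your 20% cleavage therefore allows up to about 40% incomplete methylation, leaving 60% to 80% fully methylated.

Because the half is approximate, digest both hemimethylated versions of your probe alongside unmethylated and fully methylated controls, and measure their cut fraction, h. Fit using both 0.80 and 1 − 0.20/h as the fully methylated share. If your conclusion changes, use a probe synthesized with both methyl groups.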